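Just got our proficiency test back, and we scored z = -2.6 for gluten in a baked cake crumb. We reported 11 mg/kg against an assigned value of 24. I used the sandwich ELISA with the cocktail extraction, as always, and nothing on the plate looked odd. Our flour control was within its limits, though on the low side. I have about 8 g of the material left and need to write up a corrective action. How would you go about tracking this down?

I'd suspect incomplete extraction first, because baked gluten is harder to dissolve and a flour control barely tests that. Before using any material, check your dilution factor and gliadin to gluten conversion, since a missed doubling would give 22. Also compare with participants using your kit, as agreement with them suggests method bias.

If those explain nothing, homogenise the remainder and extract duplicate 0.25 g portions with old and fresh cocktail, verifying temperature and time (usually 50 °C for 40 minutes). Include a baked reference. Improvement with fresh cocktail implicates the reagent, while improvement in both suggests the original execution. If everything stays low, try another kit lot, then send 2 g to another laboratory.

In the corrective action, document the cause, add a baked control and review recent baked results between about 9 and 20 mg/kg.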